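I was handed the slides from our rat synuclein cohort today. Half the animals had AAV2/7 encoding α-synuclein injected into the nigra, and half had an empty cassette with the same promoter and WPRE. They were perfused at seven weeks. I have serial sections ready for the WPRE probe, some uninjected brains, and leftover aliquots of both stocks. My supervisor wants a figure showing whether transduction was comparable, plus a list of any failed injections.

An AAV transcript without an open reading frame tends to show up as weak puncta, while a coding transcript fills the cell. Nuclear retention or quicker decay is the likely cause, though that is unproven. If I simply plot density, good control injections will probably look underdosed. Could neuron death in the synuclein rats cancel the difference? I shouldn't count on it. The coding vector can still give more signal with over half the dopamine neurons gone, even against a larger control dose.

First, I'll check the dose match by running both aliquots on droplet digital PCR, because qPCR values can disagree with it by roughly a factor of two.

Before viewing anything, I'll write down that faint, dotted controls are compatible with equal delivery. That commits me to using no common brightness cutoff and no normalization of outcomes to signal.

Next I need a threshold that catches a solitary punctum. I'll set it on pilot sections, with the uninjected brains defining background.

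The figure will show coverage. For each rat, I'll outline where labeled cells occur across the sections, add up the outlined area inside the nigra, and divide by the summed nigral area. Counting positive pixels would just measure cell filling again. My list of suspect injections will contain rats with absent or misplaced label, once I've ruled out staining failure.

I'll also photograph both groups at high power with a nuclear counterstain. The evidence for my expectation is slight and my safeguards aren't validated, so I want to see the patterns myself. Density can still help me compare rats that got the same vector.

If my supervisor wants quantitative evidence of equal delivery, we'll need tissue vector DNA from additional rats taken before degeneration. If anyone proposes topping up the control until the slides match, I'll object. More vector should label a wider region, but it could also provoke gliosis.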